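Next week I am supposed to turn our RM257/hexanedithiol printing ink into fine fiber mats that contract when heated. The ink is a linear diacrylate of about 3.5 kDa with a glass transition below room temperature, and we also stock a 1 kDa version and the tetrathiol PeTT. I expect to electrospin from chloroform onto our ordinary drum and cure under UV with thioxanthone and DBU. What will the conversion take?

Both the rig and the ink need changes. On the rig, I need an infrared lamp holding the drum surface near 50 °C. My instinct would be to keep such soft fibers cool so they cannot merge or relax, but in this chemistry the warmed collector gives better definition and better mesogen alignment.

The ink needs branching, or at 0.3 g/mL it will give drops or beads. I define R as 2 × (moles of PeTT)/(moles of oligomer) and must stay under 0.5 to avoid microgels.

It also needs shorter chains. Theoretical crosslink density is (4 − 3R)/(2Mn + RM), where Mn is the mole-weighted precursor molar mass and M is that of PeTT, about 0.49 kg/mol. At R = 0.4, the ink alone works out to 2.8/7.2, or about 0.39 mmol/g, which would leave it essentially unaligned. I want 0.9–1.4, starting near 1.15. Blending with the short precursor to Mn = 1.12 kg/mol gets me there, so the blend will be mostly short chains.

My order of work will be as follows.

1. I will mix the blend with PeTT in cold dichloromethane, add DBU, and give it 24 hours of stirring at 40 °C.
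2. I will dissolve the product in chloroform, working upward from 0.3 g/mL for these short precursors, and add 8–16% thioxanthone and 12–20% DBU on oligomer mass.
3. I will feed 1 mL/h through a 0.51 mm needle at 20 kV, 20 cm from a 3 cm diameter drum at 5000 rpm, with a 26 °C chamber and 0.4 W/cm² at 365 nm.
4. I will collect one mat under a 250 W infrared lamp and an otherwise identical mat without it.
5. I will wash both in dichloromethane and compare them by electron and polarized microscopy, as good shape does not guarantee alignment.

Should both disappoint, I will revisit initiator, UV and crosslink density. If the warm one is worse, I will turn down the heat. Otherwise the lamp becomes part of our procedure.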